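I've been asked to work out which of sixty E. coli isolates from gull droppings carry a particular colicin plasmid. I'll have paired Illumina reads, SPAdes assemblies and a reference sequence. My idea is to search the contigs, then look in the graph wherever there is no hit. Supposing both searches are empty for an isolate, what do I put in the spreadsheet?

I should put "unresolved". SPAdes can lose a whole E. coli plasmid from both outputs despite having enough reads to rebuild it, and because contigs come from the graph, my searches aren't independent. I'll remove adapters, trim at Phred 20 and run default plasmidSPAdes on the pairs, expecting to recover about half of the dropped plasmids. Bins matching my reference in QUAST with F1 of at least 0.95 will join my original positives. Failure there is inconclusive, so I'll map the remaining isolates' reads to the colicin plasmid before entering any negatives.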